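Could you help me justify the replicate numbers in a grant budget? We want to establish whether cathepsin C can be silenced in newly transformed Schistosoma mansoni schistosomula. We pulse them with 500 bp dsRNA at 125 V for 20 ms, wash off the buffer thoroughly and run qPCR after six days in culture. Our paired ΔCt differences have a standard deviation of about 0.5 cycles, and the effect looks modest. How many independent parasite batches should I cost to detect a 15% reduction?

You would need nearly forty, but better delivery should bring that down to three or four. Your wash ends the soaking that produces most silencing at this stage, probably through very early ingestion. Pulsed and washed larvae typically show 0–15% knockdown for gut genes and roughly 50% for tegument genes, whereas soaking takes both beyond 75%.

First, budget for six-day cultures without electroporation, each holding about 400 larvae in 1 ml of Basch Medium 169, with 5% serum and dsRNA at 30 µg/ml throughout.

Second, fund a pilot, because findings from different groups conflict. Include soaking only, pulsing then soaking, pulsing then washing, and pulsing before dsRNA is added. Pair each with irrelevant dsRNA.

Third, convert the pilot's fractional knockdown k into cycles using d = −log2(1 − k). For 80% power at two-sided 5% significance, allow about 8(s/d)² + 2 batches, where s is the standard deviation of paired ΔCt differences. A 15% reduction is only 0.23 cycles, while 75% is two cycles, which explains the saving.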